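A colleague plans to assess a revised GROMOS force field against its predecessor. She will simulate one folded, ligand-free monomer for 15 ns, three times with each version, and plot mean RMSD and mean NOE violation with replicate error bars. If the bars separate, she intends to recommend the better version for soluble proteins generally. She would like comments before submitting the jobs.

Add about four structurally different proteins, keeping the triplicates and identical conditions. In simulations like these, proteins and even replicates differ more than force fields do, and her error bars contain none of the variation between proteins.

She should subtract the old version's result from the new one's for each protein, covering hydrogen bonds, surface area and secondary structure as well. Improvement in one measure often costs another. If the sign varies by protein, a larger collection may clarify matters, analyzed with force field as a fixed effect and protein and nested replicate as random effects.

Her NOE averages will also overstate violations wherever replicates explore different conformations. She should additionally combine their frames, compute ⟨r^−3⟩^(−1/3) for each proton separation r, and divide the summed excess over the bounds by the full NOE count. Large violations at one residue that fit exchanged ring hydrogens probably indicate misassignment. These need reporting both as deposited and as ambiguous with pseudoatom corrections, for both versions.

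She should expand the design now and offer a provisional recommendation only if it survives across proteins and measures.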